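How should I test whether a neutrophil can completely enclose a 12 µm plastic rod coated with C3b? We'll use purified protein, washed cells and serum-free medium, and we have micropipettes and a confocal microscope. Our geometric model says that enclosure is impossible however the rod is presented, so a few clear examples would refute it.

Stray serum antibody would be the usual concern, but your purified, serum-free preparation deals with that.

The natural method, handing the rod to a cell, does make success unusually easy, and easy tests flatter weak stimuli. Pipette delivery can make C3b beads look as effective as IgG beads, possibly through firmer contact, although they enter less efficiently in suspension. That is why opsonins are ranked in freely mixed samples, by the fluorescence surviving external quenching.

To mislead you, though, that help would have to bear on a claim about frequency or efficiency. Your model forbids enclosure under any presentation, so an assisted success refutes it just as well.

Go ahead with the micropipettes. Hold a cell, bring a rod's tip into contact, and record until the cell stops advancing. Measure the rod and confirm complete enclosure with a membrane stain and a confocal stack.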